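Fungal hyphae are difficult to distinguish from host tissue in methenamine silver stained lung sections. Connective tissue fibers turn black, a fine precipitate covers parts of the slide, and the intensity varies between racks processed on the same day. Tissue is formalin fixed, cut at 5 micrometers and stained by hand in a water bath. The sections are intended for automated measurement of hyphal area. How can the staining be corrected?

The likeliest cause is overdevelopment in silver that is too hot or has been heated too long, which would explain all three faults. Make the working solution fresh for every rack from 25 mL of stock (100 mL of 3% methenamine plus 5 mL of 5% silver nitrate), 25 mL of distilled water and 2 mL of 5% borax, scaled as needed. Hold it at 58 to 60°C, measured inside the jar, and keep the prewarming time and slide number constant. Check a positive lung control from about 15 minutes, then every few minutes, and stop when hyphae are golden brown and collagen is still pale.

Weak oxidation is the next suspect, because chromic acid normally suppresses connective tissue staining. Use fresh 5% chromic acid for one hour at room temperature, followed by 1% sodium bisulfite for one minute. Replace it when it darkens, and rinse off alcohol thoroughly beforehand. If your kit uses periodic acid, switch to chromic acid.

Persistent precipitate points to contamination. Use acid-cleaned glassware, plastic forceps and several distilled water rinses before and after the silver, and discard any solution that clouds or mirrors the jar. Finish with 0.1% gold chloride for about two minutes, 2% sodium thiosulfate for two minutes, and a brief, timed light green counterstain.

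To separate these causes in one run, stain serial sections with old and fresh oxidizer, pulling slides at 15, 20, 25 and 30 minutes. Include a blank slide. Cleaner early sections indicate overdevelopment, improvement with fresh oxidizer indicates weak oxidation, and deposit on the blank implicates the silver or glassware.

For measurement, put a section from the same control block in every rack, spread treatment groups across racks, and fix the scanner settings. Set the threshold using uninfected lung as well as infected tissue, and recut overstained slides. If fibers still interfere, try an automated stainer or a trained pixel classifier, or switch to antifungal immunohistochemistry for better specificity.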